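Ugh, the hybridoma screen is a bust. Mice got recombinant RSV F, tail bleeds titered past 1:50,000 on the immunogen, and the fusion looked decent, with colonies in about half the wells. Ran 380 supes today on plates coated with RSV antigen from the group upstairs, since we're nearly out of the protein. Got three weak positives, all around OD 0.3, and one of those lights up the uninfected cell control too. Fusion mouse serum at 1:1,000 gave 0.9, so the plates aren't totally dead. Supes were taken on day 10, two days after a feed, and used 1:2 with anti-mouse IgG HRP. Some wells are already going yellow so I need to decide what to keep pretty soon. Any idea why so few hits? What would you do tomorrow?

I suspect the screening antigen more than the fusion. Serum that titers past 1:50,000 should usually saturate at 1:1,000, so 0.9 suggests the upstairs prep has little F, or the wrong conformation. If you immunized with prefusion F, a lysate or virus prep could miss many of your clones, since even untreated virus can turn mostly postfusion after sonication or a few days in the fridge. Less likely, the response favors the tag or trimerization domain, or the feed left the supes too dilute.

Tomorrow, discard nothing. Save supernatant from the yellowing wells and move them into 24-well plates, along with the two clean positives. Feed the rest, and freeze backups of anything you can't keep up with.

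Ask what the antigen is and how it was harvested, fixed and stored, then compare it with your immunogen on a few strips, using titrated fusion serum, palivizumab or motavizumab, and D25 if yours is prefusion. Weak motavizumab binding means little F or overfixed F, while weak D25 alone means the wrong form.

Then rescreen on the immunogen. At 0.5 µg/mL and 50 µL per well, all 380 need only about 10 µg, and pooling in fours cuts that to about 3 µg plus retests. If you can't spare that, stain unfixed F-transfected or infected cells against mock cells.

Counterscreen hits on an unrelated protein with the same tags and subclone promptly. If hits remain scarce, check that the wells are secreting IgG before considering another fusion.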